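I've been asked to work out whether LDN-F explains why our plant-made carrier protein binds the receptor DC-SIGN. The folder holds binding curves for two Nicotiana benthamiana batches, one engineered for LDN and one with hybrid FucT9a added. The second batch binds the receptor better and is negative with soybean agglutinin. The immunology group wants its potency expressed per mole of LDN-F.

I don't have that denominator yet. A negative lectin result can mean absent GalNAc, and FucT9a can leave substantial fucosylated terminal GlcNAc, which might itself bind a fucose-recognizing receptor.

I'll get spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Among the survivors, LDN-F sits 203 Da above fucosylated GlcNAc on a matching core. Each peak over the total digested glycan signal gives a rough share. If both are present, I can't credit binding to LDN-F alone, and I'll request a batch made with schistosome FucTD, checked likewise, which should lack the side product.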